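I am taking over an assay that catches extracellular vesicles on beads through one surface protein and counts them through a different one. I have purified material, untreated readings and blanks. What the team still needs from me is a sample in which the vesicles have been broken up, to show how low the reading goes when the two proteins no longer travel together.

I should sonicate a cooled aliquot for about 20 minutes, with no detergent. Tween-20 could double or nearly triple the reading, probably by producing more pieces that retain both proteins. Evidence across markers is thin and sonicators vary, so I will first try 0, 5, 10, 20 and 30 minutes at equal input. After calculating (treated − blank)/(untreated − blank), I will keep the shortest treatment that plateaus near zero. Measuring each protein separately will tell me whether the antigens survived.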